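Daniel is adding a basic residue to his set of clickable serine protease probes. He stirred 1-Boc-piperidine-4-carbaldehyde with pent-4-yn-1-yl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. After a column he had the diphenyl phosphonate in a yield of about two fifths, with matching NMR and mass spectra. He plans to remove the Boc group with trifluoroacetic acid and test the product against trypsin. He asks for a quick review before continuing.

Daniel should continue as planned. Boc protection causes trouble in this condensation when the aldehyde is an open-chain lysine or ornithine precursor. There, the mono-Boc compound cyclises through its remaining NH, and the double-Boc compound condenses very poorly, so an azide is the better mask for making the lysine analogue.

His aldehyde is a piperidine. Its protected ring nitrogen has no NH to attack the carbonyl and no second Boc to lose. Such side chains normally give around 30–50% as diphenyl esters, so his result is ordinary and gives no reason to redesign the route. Copper triflate in dichloromethane is also the appropriate pairing for triphenyl phosphite.

He can treat the product with trifluoroacetic acid in dichloromethane, follow it until the starting material disappears, and evaporate to obtain the amine salt. NMR and mass spectrometry should confirm that the tert-butyl group has gone while the alkyne and both phenyl esters remain. He can then measure trypsin inhibition by progress curves and jump dilution, with an inhibitor-pretreated control in any labelling experiment.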